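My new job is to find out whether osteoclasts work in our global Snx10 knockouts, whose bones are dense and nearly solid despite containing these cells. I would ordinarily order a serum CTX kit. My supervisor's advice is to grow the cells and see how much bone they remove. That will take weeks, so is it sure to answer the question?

With serum alone, I could clear defective cells, because CTX in these mice can run about 2.5-fold high while cultured osteoclasts hardly resorb mineral. So yes, culture will show what the cells can do, provided my controls dig properly. It won't measure whole-animal resorption, and the two tests' diagnostic accuracy hasn't been compared.

I'll differentiate equal numbers of knockout and wild-type spleen precursors on bone slices and compare pit volume per osteoclast, repeating if controls barely resorb. If knockout osteoclasts form but dig poorly, I'll record them as defective.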